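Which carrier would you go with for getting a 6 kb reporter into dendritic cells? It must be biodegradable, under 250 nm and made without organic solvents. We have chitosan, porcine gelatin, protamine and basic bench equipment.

I'd go with gelatin coated with protamine, provided yours is type A, as porcine usually is. Both are biodegradable, and the particles assemble in water.

- Dissolve gelatin at 3 mg/mL in purified water at 55 °C, then cool to 37 °C, since hot mixing gives oversized, uneven particles.
- Add an equal volume of 0.1 mg/mL plasmid at 37 °C and vortex for one minute.
- Run four cycles of 30 minutes at 55 °C and 5 minutes on ice to help the cores withstand coating and medium.
- Mix steadily with an equal volume of 0.3 mg/mL protamine. Check size before and after, as your gelatin and hand mixing may need different ratios.
- Apply 1 to 5 µg DNA per well of a 24-well plate for four to six hours. Read expression and viability at 48 hours.

Chitosan is the fallback, with or without tripolyphosphate. Dissolve a low molecular weight, 80 to 90% deacetylated grade in dilute acetic acid, dilute to 0.2 mg/mL in 5 to 25 mM acetate at pH 5.5, and filter. Add quickly to an equal volume of 0.1 mg/mL plasmid, vortex for 20 seconds and rest for 30 minutes. This gives an amine to phosphate ratio near 3, so also try 5 and 10. Protamine alone condenses DNA well at about 2:1 by mass, although it escapes endosomes poorly.

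Expect low expression in primary dendritic cells with any of these. Use luciferase for sensitivity, and transfect HEK293 cells alongside to distinguish bad particles from difficult cells. Keep the plasmid endotoxin-free to limit maturation. If expression matters more than having a carrier, borrow an electroporator.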